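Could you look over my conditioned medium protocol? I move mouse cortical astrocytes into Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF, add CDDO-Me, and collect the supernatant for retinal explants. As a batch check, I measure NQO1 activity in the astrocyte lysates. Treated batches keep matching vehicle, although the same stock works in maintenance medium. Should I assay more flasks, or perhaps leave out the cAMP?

Try another basal medium first. Yours can elevate Nrf2 in human astrocytes even without cAMP or GDNF, leaving CDDO-Me essentially nothing to add, however many flasks you assay. Mouse cells may differ, so check yours.

Split one preparation among maintenance medium, your current recipe and Neurobasal/B-27, each with vehicle or 10 nM CDDO-Me for 30 hours. Compare vehicle activities across media. If yours is high and the drug adds nothing, switch to Neurobasal/B-27, provided it keeps the baseline near maintenance levels, preserves induction and suits your explants.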